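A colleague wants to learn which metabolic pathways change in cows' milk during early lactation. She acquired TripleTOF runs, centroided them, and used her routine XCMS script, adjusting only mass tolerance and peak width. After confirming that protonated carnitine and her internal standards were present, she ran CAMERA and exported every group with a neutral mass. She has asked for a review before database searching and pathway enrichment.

Repick the peaks with `prefilter = c(0, 0)` before searching anything. On such data the default, `c(3, 100)`, can strip out most adducts and fragments although the protonated ions survive. CAMERA gives a lone ion no mass, so her check could pass while many metabolites never reach the enrichment. She should list her standards' companion ions from raw spectra and see which survive with the filter on and off, as losses depend on the intensity scale. She should also group by retention time, loosening any shape correlation cutoff that splits those pairs.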